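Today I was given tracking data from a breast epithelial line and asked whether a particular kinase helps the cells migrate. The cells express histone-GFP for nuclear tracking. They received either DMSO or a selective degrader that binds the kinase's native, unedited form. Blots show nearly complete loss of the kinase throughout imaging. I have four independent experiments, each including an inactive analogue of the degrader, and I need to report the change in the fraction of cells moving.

Could the DMSO cells already be short of kinase activity? That happens when a degron and fluorescent protein are fused to the target and weaken it, shrinking the apparent effect of depletion. Here the kinase carries no tag, and the GFP sits on a histone, so DMSO gives a sound baseline and there is nothing to rebuild. I will calculate 1 − degrader/DMSO from the moving fractions in each experiment, then report the mean and its confidence interval across the four. As usual, I will check that the inactive analogue behaves like DMSO.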